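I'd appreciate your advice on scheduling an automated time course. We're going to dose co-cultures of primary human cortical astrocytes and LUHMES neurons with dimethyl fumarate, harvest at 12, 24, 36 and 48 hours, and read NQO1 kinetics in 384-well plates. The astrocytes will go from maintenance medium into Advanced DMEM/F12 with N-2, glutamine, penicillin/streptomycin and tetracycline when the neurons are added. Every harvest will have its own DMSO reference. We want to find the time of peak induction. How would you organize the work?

Settle the medium before booking the robot. Yours raises basal, Nrf2-dependent NQO1 activity in these astrocytes within 32 hours, even with no neurons present. Dimethyl fumarate also gives little or no induction in LUHMES co-cultures in it, so you could collect the whole series and have no peak to find. Dividing each harvest by its own DMSO reference would hide the elevated baseline.

First, prepare astrocyte-only wells in three media. Use maintenance medium, your neuronal medium, and Neurobasal made up with 1× B-27, 20 mM KCl, 2.5 mM L-glutamine and 1:100 penicillin/streptomycin. Leave the cells in them for 24 hours.

Second, add 10 nM CDDO-Me or 0.1% DMSO and take a single harvest at 30 hours. Measure rates with and without dicoumarol at both 1 and 2 µg protein. Plot the difference per microgram for every group, with the three vehicle groups side by side.

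Third, choose the conditions. No induction anywhere means that the compound, assay and replication need attention. Induction at the lower load only means that the robot should dispense more dilute lysate. If your neuronal medium supports induction, carry it into the pilot below. If it gives a high baseline and no response while Neurobasal/B-27 responds, carry Neurobasal/B-27 forward. That recipe allows astrocytes alone to respond to 40 µM dimethyl fumarate, although their baseline may be slightly higher. Change the base before filling spare wells with replicates or trimming supplements. Leaving out tetracycline does not prevent the rise.

Fourth, run a small manual co-culture, since success in astrocytes alone may not carry over. Verify that the LUHMES cells differentiate and that dimethyl fumarate induces NQO1. Should induction fail only when neurons are included, examine their contribution before scaling up.

Finally, set replicate numbers from a pilot that responds, and run your four harvests in that medium. Plot vehicle and treated activities against time, and locate the peak from their ratio.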